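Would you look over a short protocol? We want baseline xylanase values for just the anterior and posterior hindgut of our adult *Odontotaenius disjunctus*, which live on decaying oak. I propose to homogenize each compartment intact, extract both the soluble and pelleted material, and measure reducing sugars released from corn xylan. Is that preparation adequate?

Yes. Intact segments cause trouble in this beetle when the midgut enters the comparison, since its activity lies mostly in the wall fraction. You are sampling only the hindgut, where intact segments and collected contents give similar values in both compartments.

Incubate 30 µL of each extract with 200 µL of 0.025% corn xylan for an hour at 37°C, using pH 7.2 for the anterior compartment and 6.8 for the posterior. Subtract blanks, and total the soluble and pellet activities per gram of beetle. Go ahead with intact compartments.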